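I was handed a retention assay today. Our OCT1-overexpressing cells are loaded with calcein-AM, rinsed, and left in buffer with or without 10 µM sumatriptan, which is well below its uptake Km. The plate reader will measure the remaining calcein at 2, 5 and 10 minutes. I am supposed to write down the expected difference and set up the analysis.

Ordinarily I would predict little change from low occupancy, though that reasoning ignores the transporter's inner face. When a probe exits through OCT1, another substrate can roughly double its retention within two minutes, even below Km and without inhibiting uptake.

But my probe is calcein. It enters as a permeant ester and becomes a trapped polyanion, which OCT1 does not export. There is no OCT1 efflux to block. I will predict overlapping, nearly flat curves, subtract blanks, and compare treated wells with buffer wells as usual.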